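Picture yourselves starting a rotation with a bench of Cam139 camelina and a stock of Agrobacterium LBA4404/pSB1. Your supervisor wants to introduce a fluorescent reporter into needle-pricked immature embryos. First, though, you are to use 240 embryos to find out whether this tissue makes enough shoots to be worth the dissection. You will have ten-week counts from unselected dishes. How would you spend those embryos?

These embryos make more than twice as many shoots when pricked and inoculated as when merely pricked, and about five times as many as when left alone. Inoculation without the needle gives no increase. So if you leave out the bacteria and then knock something off for infection, you may talk yourselves out of a good explant. Rehearse the whole procedure.

Lay out replicate dishes for the full treatment, with pricked-only controls. Pre-culture for three days. Just before inoculating, take a 0.3 mm needle and prick each hypocotyl at three to five spots. Use bacteria at OD600 0.3, apply a 450 mbar vacuum for three minutes, then co-cultivate for 48 hours in the dark at 21°C. Put 150 µM acetosyringone in the inoculation and co-cultivation media. Every group then regenerates with 150 mg/L Timentin and no hygromycin. At week ten, count shoots per embryo you started with. Until then, make room for about three per fully treated embryo.

Why the increase? Perhaps wounded tissue responds to bacteria, but it could also be the media and handling. To find out, add a pricked mock group that gets everything except bacteria. Live above mock points to the bacteria, and mock above pricked-only points to media or handling. Believe only gaps bigger than your dish-to-dish scatter. If live does no better than pricked-only, count on no boost. Whichever you see, plan from the live group.

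Now, we cannot assume that more shoots mean more reporter plants. Give a separate batch two weeks on 50 mg/L hygromycin and two on 25 mg/L. Root without it, or you will have few transgenic plants left, if any. Screen every survivor, because most are escapes. Expect about one transgenic plant from ten embryos, sometimes from twenty.

Choose your explant from the fully treated dishes, and let the selected batch decide how many embryos you transform.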